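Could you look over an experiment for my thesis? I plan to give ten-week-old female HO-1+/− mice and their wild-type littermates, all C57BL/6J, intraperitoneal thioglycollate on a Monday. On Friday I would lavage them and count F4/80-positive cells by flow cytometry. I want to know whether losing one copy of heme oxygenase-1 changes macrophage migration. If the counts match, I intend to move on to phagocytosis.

Day-4 thioglycollate counts look normal in HO-1+/− mice even though their macrophages migrate less in transwells. Friday's lavage, as planned, would miss the defect you are looking for.

Inject 1 mL of 4% thioglycollate on Monday. On Friday, divide each genotype into two groups, giving one 1.25 µg LPS in 250 µL intraperitoneally and the other PBS alone. Lavage four hours later and count F4/80-positive cells. Expect a substantial fall with LPS in wild types and no clear fall in heterozygotes. Test the difference between those falls directly, since significance in just one genotype doesn't establish it.

Slower emigration is the likely reason for that pattern, but a weaker LPS response could also produce it. So, whatever the counts show, run a transwell on macrophages that have never met LPS. Put 100,000 live cells in serum-free medium with 0.5% BSA above 5 µm pores, with or without 10 ng/mL MCP-1 below, and count the underside at 18 hours. Finish both assays before you move on to phagocytosis.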